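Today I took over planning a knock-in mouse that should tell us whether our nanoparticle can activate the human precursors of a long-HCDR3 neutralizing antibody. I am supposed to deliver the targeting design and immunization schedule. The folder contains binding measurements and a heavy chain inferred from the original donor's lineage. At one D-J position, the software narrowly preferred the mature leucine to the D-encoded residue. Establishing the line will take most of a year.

The mouse will only answer our question if its receptor resembles what people commonly have. That leucine reflects one donor's lineage and might make activation misleadingly easy. Before designing anything, I'll query several unexposed human repertoires with this D-J junction, keeping its spacing and leaving the leucine site open. Each clonotype gets one vote per donor, and whichever of the twenty residues wins goes into the mouse, however it affects binding. I'll check that no single donor decides the outcome. This isn't proven to predict human priming, so I'll also test varied natural junctions.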